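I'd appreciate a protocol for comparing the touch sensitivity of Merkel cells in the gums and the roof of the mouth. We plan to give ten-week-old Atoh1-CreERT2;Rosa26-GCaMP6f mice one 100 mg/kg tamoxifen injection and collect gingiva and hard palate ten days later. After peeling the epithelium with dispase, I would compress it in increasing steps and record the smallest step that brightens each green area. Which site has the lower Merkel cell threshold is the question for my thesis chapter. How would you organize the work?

Thresholds taken from those green areas would be credited to Merkel cells when many could belong to other epithelial cells. With your cross and schedule, expect only about a tenth of the labeled area to contain the Merkel marker keratin 8 (K8), and about two thirds of Merkel cells to be unlabeled. The irregular labeled patches often respond to compression. Non-Merkel epithelium responds even in mice that lack Merkel cells, so you cannot treat its signal as a relayed Merkel response.

1. Change to VGLUT3-Cre;Rosa26-GCaMP6f. This matters more than anything else in the plan. In palate it labels around nine in ten Merkel cells, and nearly every labeled cell is K8-positive. Don't rely on less tamoxifen or tighter outlines to save the original cross, as neither is a proven remedy.

2. Stain whole mounts from both sites for GFP and K8. Score palatal cells, clustered gingival cells and scattered gingival cells separately. For each group, divide the number positive for both stains by the number positive for GFP, using area where boundaries are unclear. Require about 90%. If you also evaluate the inducible line, include an uninjected littermate.

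3. In gingiva, select only clustered cells, and do so before viewing their responses. About three quarters of the scattered ones lack K8, yet scattered cells respond at similar thresholds. Including them would mix cell types on one side of your comparison.

4. Outline individual cell bodies about 9–12 µm wide, avoiding the afferent fibers that this driver also labels.

5. Apply your compression steps, calculate ΔF/F₀ for each cell, and exclude cells whose signal never recovers. Use one response criterion at both sites, and record the smallest step that meets it.

6. Keep a threshold only if the cell belongs to a group that passed the staining check or is itself confirmed as K8-positive.

Base the chapter on those cells, comparing palate with clustered gingival cells within each mouse.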